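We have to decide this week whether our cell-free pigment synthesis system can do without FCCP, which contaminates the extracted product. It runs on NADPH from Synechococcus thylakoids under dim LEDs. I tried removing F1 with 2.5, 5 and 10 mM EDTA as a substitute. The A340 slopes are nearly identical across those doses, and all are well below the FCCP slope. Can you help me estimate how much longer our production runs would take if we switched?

The natural calculation is to multiply your run time by the FCCP rate divided by the EDTA rate. With these slopes, that probably exaggerates the delay. EDTA releases light-harvesting phycobilisomes alongside F1, leaving your uncoupled membranes short of excitation under dim LEDs. Replacing them may close the gap.

Keep the 10 mM treatment, and follow it with two washes in EDTA-free buffer containing 10 mM MgCl₂. Have phycobilisomes ready from a sucrose gradient in 0.8 M potassium phosphate, pH 7.0. Supply about 18 µg phycocyanin and 9 µg allophycocyanin for every 5 µg chlorophyll in one milliliter. After 20 minutes at room temperature in the dark, collect the membranes by centrifugation. Try larger additions until the slope stops improving.

Restore antennae to unstripped membranes too, and assay those with 2 mM ADP and 5 µM FCCP. If your stripped preparation matches them, expect little or no delay. Recalculate using its new rate, assuming NADPH limits production. Support for this approach comes from just one Synechocystis strain, so confirm with a small production run.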